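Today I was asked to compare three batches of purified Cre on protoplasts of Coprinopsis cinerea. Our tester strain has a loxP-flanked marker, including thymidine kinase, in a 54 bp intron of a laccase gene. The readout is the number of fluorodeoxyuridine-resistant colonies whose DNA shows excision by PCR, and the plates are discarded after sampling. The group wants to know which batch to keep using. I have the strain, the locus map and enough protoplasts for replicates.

The short intron makes me pause. A loxP left in one can keep a gene from recovering fully, even with the splicing signals all present. If I were counting colonies by regained laccase activity, I could miss real excisions and would want the cassette about 7 bp ahead of the start codon. That advice has a slender basis and mixed support from other labs, so I would first test the activity of known excisants.

My count, however, depends on losing thymidine kinase and on a DNA product. Neither requires the laccase gene to work. The existing tester is fine.

I will divide one protoplast preparation among equal doses of the three batches and a buffer control, in replicate, and select them identically. Two primers around the insertion and one within it will distinguish the alleles. A clean excision gives wild-type length plus the scar, and an accompanying cassette band suggests mixed nuclei. Then I will rank the batches by confirmed excisants per viable protoplast, using the buffer control to judge background.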